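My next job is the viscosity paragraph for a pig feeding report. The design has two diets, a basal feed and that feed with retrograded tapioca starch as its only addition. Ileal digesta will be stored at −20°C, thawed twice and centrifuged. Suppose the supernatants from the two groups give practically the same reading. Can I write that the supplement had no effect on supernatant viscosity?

I'd distrust a flat result if these pigs were getting barley β-glucan extract. With that ingredient, thawed ileal supernatant looks much like the control, then far exceeds it once both have spent 10 minutes at 80°C.

But our only addition is retrograded tapioca starch, and heating reveals no effect of that either. An extra reading wouldn't change my answer. The assay leaves insoluble starch in the pellet, so the word "supernatant" belongs in the sentence. I'll describe the storage and write that the starch did not affect supernatant viscosity.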